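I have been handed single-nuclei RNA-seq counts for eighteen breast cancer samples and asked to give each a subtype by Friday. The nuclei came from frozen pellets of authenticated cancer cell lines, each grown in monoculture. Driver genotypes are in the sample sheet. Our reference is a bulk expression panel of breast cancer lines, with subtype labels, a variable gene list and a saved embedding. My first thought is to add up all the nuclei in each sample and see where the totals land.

Is there any reason to leave some nuclei out? With tumor tissue there would be. Stromal and immune nuclei are recovered in proportions that need not match their share of bulk RNA, and they can drag a summed profile toward the wrong subtype. But these pellets are cancer monocultures, so every nucleus is neoplastic already. I will sum everything that passes quality control.

Next I will quantile-normalize the totals to the reference's log-scale distribution. After fitting the reference against batch and genotype, I will take each gene's platform offset as the mean, across my lines, of observed expression minus the reference expectation for that genotype, and subtract it. Then I will keep the reference's variable genes, fill missing ones from the mean of about 15 nearest bulk samples by cosine distance, center as the reference was centered, and project. Neighboring samples supply the labels.

Labs have had mixed success transferring bulk labels to nuclei, so I will check subtype markers and see whether lines present in both datasets land together.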